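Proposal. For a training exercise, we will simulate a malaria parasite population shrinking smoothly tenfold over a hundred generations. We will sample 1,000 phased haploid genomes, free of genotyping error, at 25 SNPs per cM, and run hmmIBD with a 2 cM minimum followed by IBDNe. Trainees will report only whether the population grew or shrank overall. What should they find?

Review. A large sample from a dwindling population may include siblings, and such extreme pairs can put a local kink in a fitted curve far from their own generation. With IBDNe, segments less than 1.5 generations old can contribute to a dip around generation 20. Labs disagree on how consistently this occurs, so it needs checking whenever someone interprets that dip.

This exercise asks only for the broad trend, under conditions in which the method is suited to recovering it: clean haploid genomes, adequate markers and an accurate caller. Trainees should find an overall decline, with or without a kink. Keep hmmIBD and the 2 cM minimum, and run the exercise as written.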